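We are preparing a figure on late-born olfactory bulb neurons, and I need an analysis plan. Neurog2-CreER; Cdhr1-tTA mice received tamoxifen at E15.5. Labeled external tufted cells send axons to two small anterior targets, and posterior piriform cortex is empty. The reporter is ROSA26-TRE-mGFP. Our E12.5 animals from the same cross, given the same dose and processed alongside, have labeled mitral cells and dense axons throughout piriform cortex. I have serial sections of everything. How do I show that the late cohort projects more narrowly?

The dense piriform labeling in your E12.5 animals is what makes the E15.5 result interpretable. Empty targets become misleading when a reporter cannot display their input neurons. TRE-tdTomato-sypGFP, for example, barely shows main bulb mitral axons, and with that line you would need to repeat the induction using another reporter. Yours displays exactly the cells you want to exclude, under the same processing. You can read the restriction at face value and work with the sections you have.

1. Choose matched levels from the bulb through posterior piriform cortex. Outline targets on the counterstain, with induction age concealed, so that the GFP pattern does not determine the boundaries.
2. Image both groups with identical settings, avoiding saturation, and apply one rule for background subtraction and thresholding.
3. Count labeled bulb neurons by subtype. Give density as labeled cells divided by layer length, and composition as subtype count divided by all labeled cells. Treat external tufted counts as conservative, since cell bodies can be hard to distinguish among bright membrane-labeled fibers.
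4. Follow axons from the bulb into both anterior targets. Check for labeled cell bodies within each target, whose processes could be mistaken for incoming fibers.
5. Calculate coverage for each target as GFP-positive area divided by target area. Plot it against anteroposterior position, which will show where each cohort's projection ends.
6. Average sections within each mouse, display the individual animals, and account for litter when comparing induction ages.

Put the two ages side by side in the figure, including the same posterior piriform level, so that readers can see the positive control next to the empty field. You can then write that E15.5-tagged neurons project to two restricted anterior targets, whereas the E12.5 cohort innervates piriform cortex broadly. There is no reason to delay the paper for another cross.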